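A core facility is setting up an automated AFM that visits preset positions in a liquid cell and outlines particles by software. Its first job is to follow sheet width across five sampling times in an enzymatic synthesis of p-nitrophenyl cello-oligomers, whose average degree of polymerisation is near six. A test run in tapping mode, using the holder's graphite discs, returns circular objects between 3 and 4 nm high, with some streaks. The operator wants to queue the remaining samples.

**1. Does the height show that the software is measuring the right outlines?**

It does not. Upright chains give about 0.5 nm per glucose unit, plus a little for the label, so the height is plausible. However, this material has a similar height whether it appears as rigid sheets on mica or as soft, badly tracked circles on graphite. Automation cannot correct that difference.

**2. What should change before the queue starts?**

Every time point should go on freshly cleaved, untreated mica. Spread 60 µL of a 4 mg/mL suspension in water across 1 cm², and air-dry for 16 hours. Rinse with deionised water, clear droplets with gentle carbon dioxide, and let a hydrophobic border set. Rehydrate with 220 µL of 50 mM sodium acetate, pH 5.0, and tap lightly with a soft probe.

**3. Which objects count, and what do their sizes mean?**

Accept only isolated sheets with matching trace and retrace and repeatable edges. Their dimensions apply to dried, rehydrated material on mica and may differ in suspension. The support effect has been little studied, but running one sample on both surfaces will check it on this instrument.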